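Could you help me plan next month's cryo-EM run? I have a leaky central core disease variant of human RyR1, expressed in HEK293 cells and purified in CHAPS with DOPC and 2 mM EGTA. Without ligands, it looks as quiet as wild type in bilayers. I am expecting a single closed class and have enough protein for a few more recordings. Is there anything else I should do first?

Spend that protein comparing variant and wild type in bilayers with 2 mM ATP at 40 nM free calcium. Quiet baselines hide sensitization, and your CHAPS/lipid mixture can supply enough activation to open a sensitized receptor while leaving wild type closed. If stimulation strongly favors the variant, allow for mostly open particles. Not every variant does this, so classify a pilot of each protein with identical detergent, buffer, support and processing. Judge the variant's fractions against that control, expecting the order of the stimulated recordings but different values.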